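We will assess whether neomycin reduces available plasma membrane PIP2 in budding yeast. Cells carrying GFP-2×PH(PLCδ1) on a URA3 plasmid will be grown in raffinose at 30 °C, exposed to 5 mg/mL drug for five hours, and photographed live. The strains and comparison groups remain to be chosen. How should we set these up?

Bear in mind that the indicator and the test substance both need one scarce molecule. An effective competitor can leave its rival with almost nothing, however long you wait. Electrically driven gel formation shows the pattern: when the crosslinking mediator is dilute, longer runs add hardly any gel around bacteria, probably because the cells consume its active form.

Here the probe probably withholds PIP2 from neomycin. Normal cells keep their labeling despite disrupted signaling, so treating them alone would falsely suggest no effect. Build the comparison around cells whose PIP2 is partly depleted.

1. Introduce galactose-inducible myristoylated p110α, which consumes PIP2, or a kinase-dead control.
2. Induce with 2% galactose for five hours, with and without neomycin. Verify intermediate labeling with active enzyme alone.
3. Count over 100 cells per group in at least three experiments. Look for a larger drug-induced drop with active enzyme.
4. Spot probe-free strains on galactose with and without 2–5 mg/mL neomycin. Soluble p110α, harmless alone, should increase inhibition relative to the kinase-dead control.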